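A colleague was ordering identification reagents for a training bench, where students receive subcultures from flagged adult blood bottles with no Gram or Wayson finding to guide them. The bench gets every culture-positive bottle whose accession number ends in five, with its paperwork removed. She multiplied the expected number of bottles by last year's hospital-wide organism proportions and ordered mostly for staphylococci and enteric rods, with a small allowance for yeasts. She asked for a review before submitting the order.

These unknowns arise from a numbering rule. A bottle receives its accession number on arrival, before anyone makes a smear, and the last digit has nothing to do with what grows. The students lack microscopy findings simply because the paperwork has been removed. Their cultures are effectively a random tenth of the hospital's positives.

I would have objected if the bench were supplied with bottles in which both stains had been read as negative. That route removes nearly all the easily seen organisms and leaves a disproportionate number of yeasts, particularly Candida albicans. Each group's prevalence would then have to be weighted by its chance of escaping both stains. Selection by final digit gives every group the same chance of inclusion, so the weights would cancel.

Her calculation is therefore the right one: the expected count for each group is the number of training bottles times its hospital-wide proportion. She should add the usual margin for repeats and chance variation, and submit the order with the balance she proposed.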